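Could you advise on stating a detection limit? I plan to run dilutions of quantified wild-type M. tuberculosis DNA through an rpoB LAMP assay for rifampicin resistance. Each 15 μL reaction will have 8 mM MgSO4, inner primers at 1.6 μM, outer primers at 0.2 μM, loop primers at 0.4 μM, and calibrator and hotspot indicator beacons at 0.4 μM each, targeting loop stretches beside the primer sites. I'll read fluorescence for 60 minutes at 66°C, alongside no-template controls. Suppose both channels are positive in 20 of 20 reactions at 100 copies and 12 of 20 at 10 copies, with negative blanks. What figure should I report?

Let's follow the copies into the tube. Since rpoB is single-copy, one genome gives us one target. At an average of 10 copies, sampling alone leaves fewer than one tube in 10,000 empty, so eight failures mostly reflect molecules lost in handling or failing to start amplification. If each copy succeeds independently, 60% detection at 10 predicts virtually complete detection at 100, which is what we see.

Next, the amplified loops must bind both primers and beacons. Could the second beacon obstruct the loop primers? They target neighbouring stretches, the polymerase displaces bound strands, and loops multiply as the reaction proceeds, so any slowing should be modest. More decisively, we measured with both beacons present, so any cost is already in our figure. Both channels lighting up with negative blanks also supports the signal coming from the intended product.

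We should report a detection limit of 100 copies per 15 μL reaction, defined as the lowest tested level with at least 95% detection (20/20), for purified wild-type DNA at 66°C within 60 minutes. We list 12/20 at 10 copies alongside it. The true 95% point probably lies between those levels, and the figure doesn't cover sputum extraction or calling resistant mutants.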